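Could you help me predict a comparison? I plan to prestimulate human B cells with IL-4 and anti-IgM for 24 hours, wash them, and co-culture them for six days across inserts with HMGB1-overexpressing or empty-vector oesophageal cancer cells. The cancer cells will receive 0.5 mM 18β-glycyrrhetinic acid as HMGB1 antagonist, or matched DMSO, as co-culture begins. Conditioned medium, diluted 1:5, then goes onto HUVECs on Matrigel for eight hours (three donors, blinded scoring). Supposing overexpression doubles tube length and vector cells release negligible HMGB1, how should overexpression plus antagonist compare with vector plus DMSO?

The detail that stands out is that 18β-glycyrrhetinic acid is the aglycone of glycyrrhizin, the usual HMGB1 antagonist. Glycyrrhizin is often tolerated at 0.5 mM, but the aglycone is far more lipophilic. It blocks gap junctions at tens of micromolar and commonly kills cells at roughly 100 to 200 µM, depending on serum.

Could you escape that here? Serum binding and precipitation will lower the free concentration, but the drug crosses the insert, so both cancer cells and B cells face six days of a probably toxic dose. Even after dilution, HUVECs receive up to 100 µM, enough to impair tube formation directly.

I therefore expect overexpression plus antagonist to fall below vector plus DMSO, possibly with hardly any network. Specific blockade would only return tube length to about the vector baseline, so this inhibition could not be credited to HMGB1.

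Switch to glycyrrhizin at a dose checked for viability, or a neutralizing antibody. Include vector plus antagonist, and add antagonist to control conditioned medium after collection to measure carryover effects.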